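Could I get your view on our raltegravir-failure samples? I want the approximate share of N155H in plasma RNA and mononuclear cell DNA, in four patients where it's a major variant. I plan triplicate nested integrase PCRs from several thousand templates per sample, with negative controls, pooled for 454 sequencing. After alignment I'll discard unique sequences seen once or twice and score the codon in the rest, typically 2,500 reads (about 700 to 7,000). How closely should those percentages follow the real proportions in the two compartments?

Following the variant from tube to read count, the first place it could be misrepresented is sampling and amplification. Several thousand amplifiable templates and pooled triplicates leave little room for jackpots, and primer bias would need a mismatch linked to N155H. PCR recombination reshuffles haplotypes but largely preserves codon frequencies.

Sequencing comes next. Codon 155 lies in an A-rich stretch where 454 makes length errors, but N155H is a substitution, and miscalls after sensible alignment should be far too rare to distort a major variant.

The filter leaves the most behind. If archived wild-type DNA is more diverse than recently selected mutant virus, it will lose more reads as singletons and doubletons, especially at low depth. Yet integrase is fairly conserved, and sequencing errors remove reads from both classes. As a rough illustration, retaining 80% of mutant and 65% of wild-type reads moves a true 50% only to 55%. Scoring the codon before filtering will check this easily.

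Your percentages should therefore track the real proportions well enough, roughly within five to ten points. Read sampling alone contributes about two points at 2,500 reads and four at 700, at 95% confidence. Large plasma–cell differences will be credible, remembering that the DNA figure includes archived and defective genomes.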